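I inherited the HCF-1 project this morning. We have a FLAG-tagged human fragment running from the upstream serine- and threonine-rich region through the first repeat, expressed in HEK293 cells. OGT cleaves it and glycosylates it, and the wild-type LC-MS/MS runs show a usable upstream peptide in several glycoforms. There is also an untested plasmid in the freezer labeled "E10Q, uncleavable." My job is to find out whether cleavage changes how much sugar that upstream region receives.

The residue missing from that freezer plasmid, glutamate 10, normally weakens the repeat's grip on OGT loaded with UDP-GlcNAc. E10Q keeps the docking threonines, so it offers a tighter site that never gets cut. I would expect less upstream sugar, probably from trapped OGT, even if cleavage were irrelevant.

I therefore need a repeat that OGT cannot dock on. I'll keep E10 and turn threonines 17, 19, 21 and 22 into alanines, then delete the repeat in a second construct. The upstream region recruits OGT independently, so it should remain a substrate. E10Q comes along only as a trapping comparison.

After confirming loss of cleavage, I'll divide each glycoform's signal by the peptide's total, unmodified form included, keeping wild-type precursor and product separate. If both match the docking mutant and deletion, cleavage has little effect, and a drop in E10Q alone is an artifact. If both new constructs shift, I must consider lost recruitment as well as lost cleavage.

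Trapping in cells is still an inference, so I'll run replicates and compare binding with UDP-GlcNAc present.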